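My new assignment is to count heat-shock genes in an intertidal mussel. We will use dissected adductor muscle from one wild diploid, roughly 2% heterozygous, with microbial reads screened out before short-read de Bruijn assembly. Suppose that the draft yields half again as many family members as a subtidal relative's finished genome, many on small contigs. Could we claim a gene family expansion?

Contamination is the obvious worry in a filter feeder, but dissected muscle and screened reads largely answer it.

What bothers me is inferring copy number from similar sequences when every locus already comes in two forms. A program can mistake alternatives for additions, probably by building each separately. The mussel's alleles would then look like new genes, and I would invent an adaptation to heat.

Nematode assemblies can shatter over a tiny parameter change, growing about 50% through redundant fragments while losing true sequence. I can only suspect that in mussels, so the claim must wait for a test.

I will assemble at adjacent settings and choose a contiguous draft matching the raw k-mer estimates of size and heterozygosity. After mapping reads back and removing duplicates, I will compare the family's length, depth and SNP density across drafts. Real extra genes should have ordinary diploid depth if both chromosome sets carry them, though genes on only one set, common in mussels, can mimic split alleles. More length with less depth and heterozygosity would suggest artificial expansion, and the reverse would suggest collapse. I will claim only the copies that survive that comparison.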